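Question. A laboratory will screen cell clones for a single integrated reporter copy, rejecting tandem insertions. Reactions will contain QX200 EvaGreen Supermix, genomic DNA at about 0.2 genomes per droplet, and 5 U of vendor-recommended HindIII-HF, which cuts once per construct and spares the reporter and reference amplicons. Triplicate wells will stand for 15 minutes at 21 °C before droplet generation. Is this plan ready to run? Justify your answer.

Model answer. Saturation is the usual concern in digital PCR, but at this loading a single-copy clone will leave plenty of negative droplets.

The weakness is that an essential reaction is presumed to occur in conditions set up for something else. An enzyme's performance in its own buffer at its preferred temperature need not transfer, and a later measurement can look normal even when little has happened.

Here, digestion is what lets adjacent reporters enter different droplets. Without it, a tandem insertion can score as one copy, so the screen could accept precisely the clones it was meant to reject. All three wells would share the error.

The plan is therefore not ready. Despite the recommendation, HindIII-HF leaves genomic DNA largely intact in this supermix after 15 minutes at room temperature. It cuts at 37 °C, although the mechanism behind the difference is not established.

The laboratory should add 15 minutes at 37 °C before droplet generation and verify the change. Test reactions of 22 µL, with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, should be held at each temperature and run on a gel beside uncut DNA and a standard digest. The adopted condition must smear like that digest, leave blanks unchanged, and return the right count for a known multicopy clone.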